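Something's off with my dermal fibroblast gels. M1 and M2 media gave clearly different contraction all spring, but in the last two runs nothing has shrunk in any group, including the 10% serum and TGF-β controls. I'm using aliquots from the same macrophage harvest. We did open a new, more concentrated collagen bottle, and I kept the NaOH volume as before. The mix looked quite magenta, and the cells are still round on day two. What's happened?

Your gels are almost certainly too alkaline. Magenta phenol red means a pH above about 8, and round cells with failed positive controls fit fibroblasts injured during casting. If you used less of the stronger stock to reach the same final collagen concentration, you added less acid, so the old NaOH volume now overshoots. Nothing here implicates your macrophage media.

Recalculate from the new bottle's datasheet, checking the acid as well as the collagen concentration. For rat tail collagen in 0.02 N acetic acid, the usual starting point is 23 µL of 1 N NaOH per mL of collagen stock. Make a cell free test mix on ice, add about three quarters of the calculated base, then titrate in small steps to salmon pink. Using 0.1 N NaOH makes this easier. Confirm pH 7.2 to 7.4 with narrow range paper, and check that it sets within 30 to 60 minutes at 37°C. Always add cells last, since even brief exposure to concentrated base can kill them.

If you also kept the collagen volume unchanged, the gels are now denser, which slows contraction, so dilute back to your spring concentration. That alone wouldn't explain the colour, though.

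Before using more conditioned medium, cast a few gels with the current and corrected recipes in 10% serum, and plate some of the same cells on plastic. Cells in the corrected gels should spread by the next morning, with clear contraction within 24 to 48 hours of release. If they also struggle on plastic, thaw an earlier passage and test for mycoplasma. If they look fine on plastic but stay round at neutral pH, check that your 10x medium or PBS ends up at 1x, then try another collagen lot, matching the old product's species and extraction method.

I'd discard the last two runs even if their colour has since normalised, because the incubator's CO2 can correct the pH after the damage is done.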